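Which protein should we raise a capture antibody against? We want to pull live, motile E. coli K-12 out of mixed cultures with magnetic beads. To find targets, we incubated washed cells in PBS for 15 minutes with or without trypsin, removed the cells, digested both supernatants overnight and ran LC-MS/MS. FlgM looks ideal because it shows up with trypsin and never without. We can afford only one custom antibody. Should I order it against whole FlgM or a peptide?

Best answer: Order neither yet. FlgM is a soluble exported regulator, so it may give your beads nothing to hold. You would expect secretion to contribute equally to both tubes, but trypsin can change what is released or recovered. Briefly incubated controls may show no FlgM even after overnight digestion. Evidence for this is limited and comes from Salmonella, whose export machinery resembles yours.

Sort your hits into anchored, secreted and cytoplasmic proteins first. Record FlgM as showing protease-dependent recovery, choose an anchored candidate, and confirm antibody binding on intact, washed cells.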